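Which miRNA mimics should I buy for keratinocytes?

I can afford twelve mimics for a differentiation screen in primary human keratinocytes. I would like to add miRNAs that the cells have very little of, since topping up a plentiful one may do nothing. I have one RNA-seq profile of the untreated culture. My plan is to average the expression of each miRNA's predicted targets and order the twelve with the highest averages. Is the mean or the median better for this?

Neither will find the scarcest miRNAs. When you compare genes within a sample, depressed targets point towards an abundant miRNA, but the scale does not continue upwards. You should expect about the same miRNA abundance whether the targets are high or unremarkable, although small differences remain possible.

A likely explanation is that plenty of miRNAs with unremarkable targets already exert no measurable repression, leaving nothing more to release. Your top twelve could instead be picking out a type of gene, since high target sets tend to have longer 3′UTRs with less GC. Whether those features cause the elevation is unproven.

Your profile can still help you remove poor purchases:

1. Keep the detected genes, using the upper half by expression if you lack detection calls.
2. Take conserved seed-match predictions, such as TargetScan's, and combine miRNAs sharing a seed. Analyse families with over 50 expressed targets.
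3. Compare each family with all expressed predicted targets on a log scale. Use both a Wilcoxon rank sum test and a Welch t-test, each one-sided for lower expression.
4. Calculate the ratio (targets below the background median) / (targets above it).
5. List the families with p < 0.1 for each test, and make a similarly long list of the largest ratios. Anything on two lists may already be active, so move it down your order. This is a loose filter that will catch some scarce miRNAs too.
6. Check the calls against random target sets and another keratinocyte profile. Look at UTR length and GC content in the low, middle and high groups.
7. Choose from the middle and high groups equally, according to biological interest, and run RT-qPCR before buying. Even abundant miRNAs can leave no trace in mRNA levels, and this analysis cannot distinguish family members or see purely translational effects.

With the qPCR values, compare high against middle and low against middle separately. An overall correlation could look convincing solely because of the low group.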